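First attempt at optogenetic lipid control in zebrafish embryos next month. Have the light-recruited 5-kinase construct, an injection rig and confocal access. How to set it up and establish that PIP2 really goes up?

I'd inject mRNA and read PIP2 live with a PH-PLCδ1 sensor, comparing the same cells before and after light. Assuming a CRY2 or iLID system, you also need its membrane anchor. Keep the sensor red or far-red, distinct from the kinase tag, because imaging GFP triggers recruitment.

Start with about 100 pg each of kinase and anchor and 50 pg of sensor at the one-cell stage, then titrate the kinase down until dark embryos develop normally. Keep dishes in foil and work under red light, including the microscope's transmitted lamp.

Mount in 0.8% low-melting agarose at 5 to 8 hours and image superficial cells. Record two minutes of baseline, give low-power 488 nm pulses every 10 to 20 seconds for five minutes, then follow dark recovery for 20 minutes. Confirm recruitment first, then measure the sensor's membrane-to-cytosol ratio in about ten embryos across three clutches. A reversible rise that is absent with a kinase-dead construct and without the anchor is good evidence.

The main trap is that PH-PLCδ1 is already largely on the membrane, so a real rise can look flat. Choose dim cells, watch for cytosolic loss, and have the lower-affinity Tubby R332H sensor ready. For independent confirmation, illuminate whole dishes, quench pooled embryos in cold acid with the light still on, and measure PIP2 by mass spectrometry.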